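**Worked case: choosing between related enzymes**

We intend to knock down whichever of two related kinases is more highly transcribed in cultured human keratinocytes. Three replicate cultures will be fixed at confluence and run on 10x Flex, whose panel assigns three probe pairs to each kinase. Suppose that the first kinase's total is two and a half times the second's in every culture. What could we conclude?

Notice that the two quantities are detected through different recognition sequences. Whenever recovery depends on sequence, a poorly recovered molecule looks scarce, and replication repeats the distortion. Plant biologists meet this when two transcripts of a gene amplify unequally, probably because their untranslated leaders differ: changing the primer can reverse which seems dominant.

If the second kinase has one productive probe and the first has three, the second could lose this contest despite being equally abundant, or slightly more so. We might then knock down the wrong enzyme.

Such imbalance is common in Flex, although its cause is unsettled. Probes sharing a target can lie more than a hundredfold apart, and the sparse evidence suggests that about 30% give less than a fifth of the leading probe's signal.

Before choosing, extract all six probes from the raw probe-by-barcode matrix. Find their means over real cells, pooling cultures and counting zeros. Consider discarding any below 20% of their own gene's best, then averaging the survivors per cell and normalising. This adjustment does not measure absolute abundance, so if it erases the lead, keep both kinases as candidates.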